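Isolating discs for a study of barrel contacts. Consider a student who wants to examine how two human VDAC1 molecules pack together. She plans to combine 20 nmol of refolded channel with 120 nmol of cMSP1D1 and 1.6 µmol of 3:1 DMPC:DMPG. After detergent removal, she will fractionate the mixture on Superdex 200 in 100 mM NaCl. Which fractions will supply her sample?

Although extra protein might seem to promise earlier elution, this mixture yields one-barrel discs first and two-barrel discs afterward. Nor does a particular volume signify a particular content: the smaller scaffold cMSP1D1ΔH5 gives predominantly one-barrel discs at nearly the two-barrel position. Copy numbers therefore come from examining each peak on its own, for example in cryo-EM maps near 7 Å, where the barrels can be counted. The student should avoid combining her two major peaks and take the later one for her structural work.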